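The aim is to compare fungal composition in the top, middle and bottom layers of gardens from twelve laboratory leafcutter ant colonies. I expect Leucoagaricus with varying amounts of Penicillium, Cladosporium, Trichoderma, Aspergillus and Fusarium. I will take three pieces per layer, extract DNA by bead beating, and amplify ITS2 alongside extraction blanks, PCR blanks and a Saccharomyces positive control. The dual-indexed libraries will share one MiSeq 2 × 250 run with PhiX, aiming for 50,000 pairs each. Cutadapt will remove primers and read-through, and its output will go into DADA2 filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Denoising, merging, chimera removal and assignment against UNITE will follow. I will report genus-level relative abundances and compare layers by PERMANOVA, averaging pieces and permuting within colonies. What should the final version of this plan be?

Leucoagaricus will probably dominate, but 50,000 pairs should still give about fifty reads for a genus at 0.1% before losses. The blanks cover reagent contamination, which matters for Penicillium and Cladosporium. Averaging pieces and permuting within colonies avoids pseudoreplication. Ribosomal copy number will distort the proportions, but that is tolerable when comparing layers by read share.

The filtering step worries me more. Omitting a fixed truncation length suits variable-length ITS2, but Cutadapt, as planned, removes only primers and read-through. Short amplicons will lose their tails, while longer ones keep their worst cycles, and truncQ=2 will do little about moderately poor bases. Those tails count towards maxEE, and one failing mate discards the pair. Because length and sequence-dependent quality differ between taxa, I could selectively lose a genus, with the GC-rich ITS2 of Trichoderma a plausible candidate. I cannot tell how severe this would be before seeing the reads. However, abundant Leucoagaricus could keep overall retention looking healthy, and Saccharomyces could pass without revealing anything.

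Trimming poor tails should rescue such reads, although cutting too much would remove the overlap and simply move the loss to merging.

I will keep the sampling, sequencing and statistics, and add 3′ quality trimming of both reads in a second Cutadapt pass with -q 20, before the unchanged filterAndTrim. Before running PERMANOVA, I will also classify unfiltered, primer-trimmed forward reads from one piece per layer per colony against UNITE and compare their genus proportions with the final table. If a genus drops severalfold through filtering or merging, I will base the whole comparison on quality-trimmed forward reads instead.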